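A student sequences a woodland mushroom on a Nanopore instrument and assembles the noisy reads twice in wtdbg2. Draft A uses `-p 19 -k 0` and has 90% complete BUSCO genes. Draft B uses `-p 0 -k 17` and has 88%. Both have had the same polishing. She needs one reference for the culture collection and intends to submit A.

The seeds differ: A used homopolymer-compressed k-mers, while B used ordinary ones.

**Why does that matter?** Such runs can recover different genes and break at different sites, so B may hold much that A lacks.

**What should she examine?** She should list the BUSCO identifiers complete only in B, then align the drafts to find breaks that B bridges.

**What if B adds something?** She should run quickmerge with A as query, accepting the result if, equally polished, it is more complete and contiguous than both without inflated duplication or size.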